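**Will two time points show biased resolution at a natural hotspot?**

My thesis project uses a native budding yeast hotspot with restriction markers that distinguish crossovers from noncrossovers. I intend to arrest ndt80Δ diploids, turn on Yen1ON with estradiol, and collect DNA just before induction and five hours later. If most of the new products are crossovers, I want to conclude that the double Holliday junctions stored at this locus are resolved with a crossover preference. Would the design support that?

**Best answer:** Make sure new DNA breaks have stopped before you induce. Your two samples would count everything made in between, including products of breaks formed after the first sample.

At HIS4::LEU2, breaks keep forming during ndt80Δ arrest and noncrossovers keep accumulating. Yen1ON gives crossover-skewed products there while breakage continues, and roughly equal amounts once it stops. Your locus may behave differently, so test it this way.

1. Measure breaks and both products in an uninduced arrested culture over your intended window. Flat products with breaks near background make the problem unlikely, and you can keep your design.
2. Otherwise, move your markers and inducible nuclease into a REC104-FRB anchor-away strain, where rapamycin shuts off break formation.
3. Let junctions form. Seven hours into sporulation, once most cells have fully synapsed chromosomes, give half the culture 1 µg/mL rapamycin and half DMSO. With rapamycin, breaks should approach background in about an hour.
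4. At eight hours, divide each half between 4 µM β-estradiol and vehicle. Sample all four flasks through twelve hours, and confirm that products plateau with rapamycin alone.
5. For rapamycin plus estradiol, divide the crossover gain between eight and twelve hours by the noncrossover gain.
6. For the DMSO pair, subtract the uninduced gain from the induced gain for each product before dividing. Background noncrossovers could conceal a skew in the raw ratio.

Now compare the two ratios, remembering that each is the output of every active pathway. If the crossover excess vanishes with rapamycin, report that it depended on continuing breaks. If it persists, conclude that it mainly reflects how the stored junctions are processed, and use the rapamycin ratio in your thesis.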